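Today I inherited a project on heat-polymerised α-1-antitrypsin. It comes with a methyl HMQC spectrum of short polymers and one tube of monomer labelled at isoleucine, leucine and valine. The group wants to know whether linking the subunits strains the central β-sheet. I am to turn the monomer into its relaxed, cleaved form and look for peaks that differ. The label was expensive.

Thrift argues for Glu-C, since antitrypsin does not trap it. Yet cleavage at P5–P4 would shorten the new strand by four residues, perturbing methyls at the foot of sheet A by up to roughly 0.3 ppm. I would be manufacturing the very strain signal I was asked to seek.

I will therefore sacrifice yield and cut at P1–P1′ with bovine chymotrypsin. Covalent complex will consume a lot of protein, but I only need enough for one HMQC.

After a pilot, I will digest overnight at 37 °C with enzyme and antitrypsin at 1:1.5 by moles, then quench with serine protease inhibitors. I will isolate the free cleaved form by anion exchange (20 mM Tris, pH 8.0, 0–1 M NaCl), checking purity on a gel and the cut by mass.

Once I have a spectrum in the polymer's buffer and at its temperature, I can map Δδ = √[ΔδH² + (ΔδC/4)²]. Only differences from this full-length strand deserve discussion as possible strain.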